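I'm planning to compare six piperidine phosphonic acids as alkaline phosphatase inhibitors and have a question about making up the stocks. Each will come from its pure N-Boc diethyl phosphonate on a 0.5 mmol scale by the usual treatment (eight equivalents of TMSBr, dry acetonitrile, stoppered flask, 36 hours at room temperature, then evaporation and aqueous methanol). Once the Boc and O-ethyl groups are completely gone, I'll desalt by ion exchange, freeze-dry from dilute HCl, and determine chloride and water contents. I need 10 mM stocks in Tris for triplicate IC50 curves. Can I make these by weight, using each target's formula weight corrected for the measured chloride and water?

Making stocks by weight assumes that deprotection is complete, that counterions and water are accounted for, and that the remaining mass is the intended compound. The first is stipulated. Ion exchange should remove bromide, evaporation and freeze-drying remove volatile silicon residues, and the chloride and water measurements cover variable salt and hydrate composition. The weak link is the identity of the organic material.

TMSBr converts the two ethyl groups into bromoethane, so each reaction generates about 1 mmol of an alkylating agent. This remains in a stoppered flask for up to 36 hours, in a good solvent for substitution, while the piperidine loses its Boc group. Nitrogen held as a silyl carbamate or hydrobromide is largely protected, and the absence of added base helps. However, excess TMSBr in dry solvent does not guarantee complete protonation, and any free or N-silyl amine offers a route to the N-ethylpiperidine. The extent cannot be predicted from these conditions and could differ among the six structures.

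That product would have neither Boc nor O-ethyl groups, so it would pass the stated endpoint. As another amino phosphonic acid, it would probably accompany the target through desalting, and chloride and water values would not reliably expose it. The extra 28 Da matters less than the presence of a second potential inhibitor, which could reorder the IC50 values while leaving triplicates in excellent agreement.

Corrected weight alone therefore leaves a real risk of assaying mixtures. Each final solid should first have a proton NMR spectrum in D2O examined specifically for N-ethyl signals, a methyl triplet near 1.3 ppm with methylene signals near 3.2 ppm. Clean samples can be made up by corrected weight as planned, while any containing the N-ethyl product need purification first.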